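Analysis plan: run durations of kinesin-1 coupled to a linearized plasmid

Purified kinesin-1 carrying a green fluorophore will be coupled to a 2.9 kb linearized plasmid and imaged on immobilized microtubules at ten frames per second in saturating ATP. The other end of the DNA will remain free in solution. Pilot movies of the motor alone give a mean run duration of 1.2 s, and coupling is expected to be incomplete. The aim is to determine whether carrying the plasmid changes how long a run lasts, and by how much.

Expected effect. We will plan for a mean of about 1.8 s with DNA, or 1.5 times the bare value. A drag calculation gives far less than a piconewton and would predict no change, but it ignores what follows detachment. DNA of this size slows diffusion roughly tenfold, giving the motor longer to rebind. Since the time to diffuse a distance x is about x²/(2D), where D is the diffusion coefficient, gaps spanning tens of nanometers last under a millisecond. Our camera will merge the runs on either side. The factor is provisional, because the evidence is limited and the rebinding has not been seen directly.

Acquisition. Movie length, illumination and microtubule length will be chosen to capture the tail of a distribution with a mean of 2.4 s.

Classification. The plasmid will carry a far-red label, and colocalized runs will be scored separately. Green-only runs in the same chambers will serve as the control. We will not pool the groups, since a majority of uncoupled motors would conceal the effect.

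Estimation. Both groups will be fitted with exponentials using the same 0.3 s minimum duration. We will resample runs within each group, refit, and report the ratio of fitted means with its 95% bootstrap interval.

Interpretation. From τ_cargo = τ_bare/(1 − p), we will calculate p, the probability that the plasmid converts an escape into an unseen rebinding. A ratio of 1.5 corresponds to p = 1/3. This assumes brief gaps and an unchanged intrinsic detachment rate. A good single-exponential fit will not count against rebinding, because merged runs are also exponential.

Controls. We will compare velocities and test the plasmid alone for microtubule binding. A shorter fragment or higher salt should reduce the ratio if rebinding is responsible.

Scope. Both durations will be reported. The ratio will not be applied to anchored tethers under tension, where recoil reveals detachments as backward slips unless they are too small to resolve.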